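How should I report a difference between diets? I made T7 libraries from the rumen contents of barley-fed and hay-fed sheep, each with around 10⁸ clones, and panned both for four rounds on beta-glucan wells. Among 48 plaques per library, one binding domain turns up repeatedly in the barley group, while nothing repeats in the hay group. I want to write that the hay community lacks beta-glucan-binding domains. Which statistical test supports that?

Most people would reach for Fisher's exact test, but these counts cannot establish absence. Glycan selections may enrich just 15-fold per round, leaving a clone that began at 10⁻⁸ near 0.05% after four. Your 48 plaques would miss it about 98% of the time. It needs six or more rounds to reach 10%, so take both libraries to eight and sequence the repeats. The rate is uncertain, so also check recovery of a known binder diluted to 10⁻⁸ in insertless phage. If hay still yields nothing, report that no binders were recovered under those conditions.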